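A fluorescent reporter for the protein αSMA is meant to let researchers sort activated fibroblasts from injured mouse hearts. Early after injury, however, most cells containing the protein remain dark, probably because the reporter trails it. Tighter sorting cannot recover them. Any indirect label may reveal only a fraction of its intended population.

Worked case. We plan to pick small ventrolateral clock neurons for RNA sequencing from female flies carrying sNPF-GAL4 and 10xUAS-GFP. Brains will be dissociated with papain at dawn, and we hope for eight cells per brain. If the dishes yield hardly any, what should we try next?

The driver stands in for the peptide as the heart reporter does for αSMA. The neurons could be intact but dark, so blaming dissociation might waste weeks. Unlike the heart, this system offers no later day known to work.

A stronger reporter is also unpromising. Even with antibody-stained 40xUAS-mCD8::GFP, sparse counts for one sNPF-GAL4 line give about zero of these neurons per female hemisphere and under 0.5 in males, instead of the mapped four. Stain intact brains for PDF and score GFP in the small PDF cells, checking that the mushroom bodies are green. If the targets are dark, move to PDF-GAL4 and separate small from large cells when picking.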